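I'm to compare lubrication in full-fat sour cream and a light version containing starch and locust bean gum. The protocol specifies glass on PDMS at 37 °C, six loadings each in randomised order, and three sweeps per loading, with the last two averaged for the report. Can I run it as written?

Pin wear is the obvious worry, but the random order keeps it from systematically favouring either product.

I'm less comfortable with one curve representing a sample that is repeatedly worked. A sharp difference in one subset gets lost in a summary of the whole. When a demonstration is hidden in a reward-search task, a few people copy even its mistakes, nobody knows why, and the average passes for general forgetfulness.

My subset could be sweep 1. In mayonnaise, thickened light products shed friction faster, and omitting that sweep nearly abolishes the full-fat advantage. For sour cream this is only a suspicion, but I could end up declaring a false match.

I'll save every first sweep and average each sweep number separately over the six loadings. I'll also compare the products' fractional drops in peak friction, (μ₁ − μ₃)/μ₁. If the cream is changing, high initial friction should return with each fresh loading on cleaned, used pins. I'll pool only if sweeps agree within replicate scatter for both products.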